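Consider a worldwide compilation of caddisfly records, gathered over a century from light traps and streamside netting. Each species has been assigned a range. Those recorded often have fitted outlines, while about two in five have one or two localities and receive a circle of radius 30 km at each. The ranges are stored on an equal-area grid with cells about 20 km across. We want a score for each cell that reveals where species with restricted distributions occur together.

Begin with a species whose true range is T. If it is caught only once, its mapped area is A = π × 30² ≈ 2,827 km², whatever T may be. The usual weight, 1/A, is then too large at that site by T/A, which is about twenty if T is 60,000 km². One productive trap catches many such species, so these errors stack into a false peak.

We therefore need a weight that changes little across the areas that sparse records cannot distinguish, yet approaches 1/A for large ranges. A simple choice that retains every species is

w = 1/(A + c).

The size of c matters most. A one-site species outweighs a species of 100,000 km² by (100,000 + c)/(2,827 + c). This equals 35 at c = 0, about 19 when c is one circle, and 2.5 at c = 60,000 km². Hence c must match plausible true ranges, far beyond the circle. Start at 60,000 km², which still favors the one-site species 17-fold over one spanning a million km².

Sum w within cells and define centers as the highest 10% of land.

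Because T is unknown, the algebra cannot fix c, and the starting figure has only map inspection behind it. Recompute at 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km², since agreement among small constants proves little. Select the least value that largely removes circle-sized peaks at collecting sites while preserving well-established small centers, and report those that depend on it. As c grows, weights converge and the score approaches ordinary richness, so weak dispersers or regional maps may warrant less.

Damping cannot supply species from unvisited streams. Compare the scores with smoothed record density, then model log rarity by random forest on density, climate, elevation, realm and rarity in better-known groups, with spatial cross-validation for tuning. Predicting at maximum density everywhere estimates which centers would withstand even sampling. Newly emerging ones are targets for fieldwork.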